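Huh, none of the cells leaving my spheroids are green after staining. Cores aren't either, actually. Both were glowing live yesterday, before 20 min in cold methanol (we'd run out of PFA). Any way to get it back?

Assuming the green is GFP or a relative, the methanol has almost certainly denatured it. The fluorescence is unlikely to return, but the protein is often still there, so an anti-GFP antibody is your best chance.

Wash in PBS, block for an hour in 5% serum with 0.3% Triton, and incubate with a polyclonal anti-GFP at about 1:500 overnight at 4°C. Choose a host that doesn't clash with your existing stains, then use a 488 secondary. That should do for the migrating cells, while the cores may need two days in primary, overnight in secondary and long washes.

Try one sample first, ideally beside a GFP-negative control. The spheroid's outer layer is a handy positive control, since antibody reaches it easily. If even that stays dark, the protein has probably washed out, as soluble GFP can after methanol. For the same reason, be wary of calling any individual dark cell negative in this batch.

In that case, use any live images from yesterday and repeat with 4% PFA for 20 to 30 minutes. If you're still out, 10% neutral buffered formalin from a histology lab usually preserves enough signal.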